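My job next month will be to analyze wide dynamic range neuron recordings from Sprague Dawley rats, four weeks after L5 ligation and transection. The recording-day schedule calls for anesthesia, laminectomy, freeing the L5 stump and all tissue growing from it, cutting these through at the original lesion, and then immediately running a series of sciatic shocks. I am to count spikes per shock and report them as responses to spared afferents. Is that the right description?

I first need to ask which fibers can carry a sciatic volley to the cord at the moment of recording. The surgery four weeks earlier would not answer that. In these rats, L5 axons find their way around the tie and conduct from the sciatic nerve within two weeks, and by four weeks most L5 root filaments respond. With that bridge intact, I would be counting spikes driven by a mixture of afferents.

Here, though, the stump and everything growing from it will be freed and severed at the old lesion immediately before the shocks. That abolishes evoked L5 responses, no matter how much regeneration has taken place, and nothing can grow back within a session. The route is interrupted before my first sweep, so I have no reason to request tracing or extra root recordings.

The description holds. I will count spikes in the usual latency windows, plot them against stimulus strength, and report them as responses to spared afferents, with the preparation described as scheduled.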